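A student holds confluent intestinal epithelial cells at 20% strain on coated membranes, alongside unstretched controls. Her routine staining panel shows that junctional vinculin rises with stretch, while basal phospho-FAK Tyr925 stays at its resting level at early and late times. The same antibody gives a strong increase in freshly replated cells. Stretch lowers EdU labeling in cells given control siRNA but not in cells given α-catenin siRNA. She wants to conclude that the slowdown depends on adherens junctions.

**Question 1. When can this kind of comparison give the wrong impression?**

It can mislead when substrate stretch activates focal adhesion kinase (FAK), which can happen even in sheets with scarcely any visible focal adhesions. FAK encourages proliferation and may obscure inhibition from junctions. Both the stretch comparison and the knockdown test then belong under continuous FAK inhibition, begun before loading.

**Question 2. Does she need to repeat her work that way?**

She does not. FAK phosphorylation stays level during stretch, and the replated cells show that her stain can detect an increase. Junctional vinculin indicates that strain reaches the sheet. There is no stretch-induced FAK signal to remove.

**Question 3. How should she finish the analysis?**

She should take the stretched-to-unstretched ratio of EdU fractions for each siRNA and compare the logarithms across at least four independent experiments. A consistent decrease that vanishes with α-catenin depletion supports her conclusion. Because reports from different labs conflict, she should recheck the FAK response and the direction of the growth effect in any new line.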